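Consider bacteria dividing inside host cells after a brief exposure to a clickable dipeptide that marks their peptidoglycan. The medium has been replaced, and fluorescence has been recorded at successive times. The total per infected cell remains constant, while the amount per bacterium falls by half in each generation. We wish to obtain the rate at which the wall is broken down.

The usual analysis corrects for growth and finds no turnover, but it assumes that washing ends incorporation. Retained probe can sustain an input I, even against unlabeled D-Ala-D-Ala. Total label then follows dL/dt = I − kL and levels off at I/k, however large the turnover constant k is. Therefore, chase with a reversible inhibitor verified to prevent labeling. With I = 0, fit L(t) = A·exp(−kt) + C, giving a half-life during arrest of ln(2)/k. Finally, remove the inhibitor without adding probe. Returning signal reveals the hidden supply.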